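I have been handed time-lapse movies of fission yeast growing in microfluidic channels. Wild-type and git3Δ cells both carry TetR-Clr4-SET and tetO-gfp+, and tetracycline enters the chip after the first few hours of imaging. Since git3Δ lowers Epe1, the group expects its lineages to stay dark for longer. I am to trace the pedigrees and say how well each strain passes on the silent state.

A dark lineage demonstrates memory only if its founder was properly silenced. Unlike epe1Δ, git3Δ weakens silencing here before release, despite increasing spreading at a native boundary. Evidence for that is limited, so I will check the frames before tetracycline first, setting the dark threshold at the 99th percentile of GFP-negative cells and comparing whole intensity distributions. If they match, I will divide final by initial dark fractions at equal doublings. If git3Δ starts brighter, I will report defective initial silencing and leave inheritance unresolved, because division cannot equalize the founders' chromatin.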